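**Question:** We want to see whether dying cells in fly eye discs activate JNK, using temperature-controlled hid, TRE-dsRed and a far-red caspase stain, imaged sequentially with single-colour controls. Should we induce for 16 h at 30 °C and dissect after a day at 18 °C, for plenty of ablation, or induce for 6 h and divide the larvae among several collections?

**Best answer:** Bleed-through is the obvious concern, but your imaging controls cover it. The harder problem is that your answer rests on a label outlasting the health of its cell. When labels disappear with damage, casualties are selectively scored negative. In mice with tagged synuclein, for instance, deposits lacking the standard phosphorylation stain often lie in dying cells, for reasons unknown, so requiring it undercounts death.

Late sampling could similarly leave your dying cells without dsRed and falsely suggest that JNK stayed off. That's a suspicion for your setup, although eye disc TRE-dsRed can nearly vanish after a day's recovery anyway.

Take the second option. In wing discs, puc-lacZ barely rises during a 6 h pulse, marks dying and surviving cells 6 h later, and is depleted from dying cells after 16 h plus recovery. Find your own window by collecting at 0, 6, 12 and 24 h of recovery, with shifted controls lacking hid.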